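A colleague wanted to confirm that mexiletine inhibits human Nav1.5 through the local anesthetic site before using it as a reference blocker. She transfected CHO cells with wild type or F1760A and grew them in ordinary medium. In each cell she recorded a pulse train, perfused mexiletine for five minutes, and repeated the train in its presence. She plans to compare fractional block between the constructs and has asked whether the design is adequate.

The design suits the question. Relying on F1760A becomes misleading when cells spend many hours with mexiletine and the outcome is extra current after washout. That slow, chaperone-like effect persists in F1760A and calls for Y1767A instead. These cells first met the drug on the rig, for five minutes, and the outcome was inhibition with the drug present. This is acute block, for which F1760 is the main determinant, so she chose the right mutant.

She should proceed with her analysis. For each cell, fractional block equals one minus the peak current in drug divided by the peak current before drug, taken at the same pulse of the train. The first pulse gives tonic block, and the final pulses show the additional block that develops with use. After the usual checks of voltage control, rundown and availability at the holding potential, she can compare constructs with cells grouped by transfection.

Markedly weaker use-dependent block in F1760A would support action at the local anesthetic site. No further construct is needed for her purpose.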